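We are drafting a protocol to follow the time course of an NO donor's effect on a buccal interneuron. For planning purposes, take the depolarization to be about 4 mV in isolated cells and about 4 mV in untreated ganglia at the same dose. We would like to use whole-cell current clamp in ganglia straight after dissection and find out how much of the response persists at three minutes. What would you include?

A straightforward recording will do. Extra preparation becomes necessary when a dose works on isolated neurons and fails in tissue that produces NO. That happens with Helisoma B19 and 100 µM NOC7, where the ganglion's synthase has to be inhibited before the depolarization can be seen. Your interneuron responds equally in both preparations, so there is no lost response to recover. Adding synthase inhibitors would only alter the tissue you want to describe.

Let the membrane potential settle, record a stable baseline, and apply your chosen dose. Read the voltage at about 30 seconds for the initial phase and at 3 minutes for the sustained phase. Subtract the baseline from each, then divide the later change by the earlier one to get the fraction that persists. Include applications of the donor's solvent alone to account for drift and perfusion artifacts, and keep the timing identical between preparations.

This measurement is valid whether the donor acts on the interneuron directly or partly through its neighbors. Proceed with untreated ganglia.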